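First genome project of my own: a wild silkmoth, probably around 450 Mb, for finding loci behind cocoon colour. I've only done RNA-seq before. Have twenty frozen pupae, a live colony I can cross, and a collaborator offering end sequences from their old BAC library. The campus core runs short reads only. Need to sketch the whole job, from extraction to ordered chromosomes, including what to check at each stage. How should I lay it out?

I'd outsource PacBio HiFi and Hi-C and skip the BAC ends, which would add little.

Gently extract DNA from one male pupa (ZZ), gut removed, aiming for fragments above 40 kb. Check genome size and heterozygosity with campus short reads and GenomeScope. Assemble 30 to 40× HiFi with hifiasm, purging duplicates if needed. Look for megabase contigs, BUSCO above 95%, Merqury QV above 40 and no contaminants.

Scaffold with YaHS using 50× Hi-C from another pupa, correct misjoins in the contact map, then mask repeats and annotate with RNA-seq, including larval silk gland.

Start colour crosses now, backcrossing F1 males because females don't recombine. Sequencing the parents deeply and 100 to 200 offspring lightly on campus will map major colour loci and independently check chromosome order.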